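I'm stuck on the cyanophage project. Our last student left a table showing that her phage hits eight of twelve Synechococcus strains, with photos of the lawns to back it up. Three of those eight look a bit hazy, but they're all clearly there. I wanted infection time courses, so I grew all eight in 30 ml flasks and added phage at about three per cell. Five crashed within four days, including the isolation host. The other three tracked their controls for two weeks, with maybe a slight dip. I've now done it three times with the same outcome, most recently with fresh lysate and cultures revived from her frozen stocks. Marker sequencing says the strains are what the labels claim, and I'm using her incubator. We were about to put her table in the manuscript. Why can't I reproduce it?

My best bet is that you are both right and measured different things. Lawns and flasks can give different host ranges, with lawns often showing more hits. They tend to agree on a very susceptible strain like the isolation host and differ on marginal ones. If her photos show spots of concentrated lysate, they show that it clears a lawn, which can happen without the phage multiplying. First check whether the three hazy strains are your three survivors, and find out what dose she used.

The likely explanations are these:

- The phage kills or inhibits those strains at high doses but makes no progeny, through abortive infection or lysis from without. At three per cell, poor adsorption could leave you with just a slight dip.
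- It replicates inefficiently, or only on agar, so the cultures outgrow their losses. Partial killing can be easier to see on a lawn.
- Less likely, something else in the lysate inhibits the lawn.

To separate them, spot tenfold dilutions, from neat to about ten to the minus eight, on the three survivors and the isolation host, in triplicate. Use the same lysate, starter cultures, light and temperature as for your flasks. Include uninfected culture filtrate and lysate with the phage removed through a 100 kDa filter. Use young lawns and watch for two weeks, since plaques may be slow.

- Clearing that fades with dilution without ever giving plaques suggests nonproductive killing.
- Separate plaques indicate replication, so calculate efficiency of plating against the isolation host. If they are very rare, pick and retest a few, as they may be host range mutants.
- Clearing by the phage-free lysate points to an inhibitor, so wash the phage into fresh medium and retest.

If the lawns are ambiguous, let the phage adsorb in liquid for an hour or two, wash the cells, and titre samples on the isolation host over five days, alongside a cell-free control. A clear rise shows production even if the flask never crashes.

Hold the table until then, and stop repeating the same flask experiment. Report lawn clearing, plaque formation and liquid lysis separately for all twelve strains, calling any reproducible disagreement assay-dependent. For now, you can support lysis in liquid for five strains, and those time courses can go ahead.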